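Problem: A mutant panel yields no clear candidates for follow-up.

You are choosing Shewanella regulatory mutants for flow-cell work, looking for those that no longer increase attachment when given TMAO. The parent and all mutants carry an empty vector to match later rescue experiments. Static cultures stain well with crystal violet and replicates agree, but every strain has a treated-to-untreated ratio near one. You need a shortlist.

**Possible cause:** Dye from the collar of cells at the liquid surface may be swamping the bottom film, where anaerobic respiration can have most of its effect. An empty vector can enlarge that collar until responders and nonresponders look alike, even where totals would otherwise differ twofold. How widely this occurs is unknown.

**Check:** Regrow the panel beside its plasmid-free counterparts, with and without TMAO. Stain and dry the wells, then photograph them side-on and from underneath before dissolving anything. Record collar and bottom scores separately. Heavier collars in vector carriers implicate the plasmid or its selection conditions.

**Remedy:** Where collars dominate or vary, measure a fixed central area of each bottom image under constant lighting, corrected for stained cell-free wells. Confirm that the parent responds there. Then shortlist mutants whose bottom response is reproducibly weaker than the parent's, including without plasmid. Do not classify any mutant from a flat total beneath a heavy collar.

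**If collars are faint:** Whole-well values are adequate, and TMAO may have little effect under your conditions.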